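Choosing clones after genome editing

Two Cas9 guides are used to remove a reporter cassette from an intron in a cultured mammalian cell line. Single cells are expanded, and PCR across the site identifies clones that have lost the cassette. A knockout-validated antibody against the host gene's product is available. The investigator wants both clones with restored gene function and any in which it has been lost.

Immunoblot every clone beside wild-type and knockout cells before sorting them. A correctly sized amplicon can conceal a tiny lesion, damage beyond the primers or a second allele that fails to amplify, so even clones with intact exons may lack protein. Band size alone justifies neither discarding a clone nor adopting it as a control. For clones with reproducibly low protein, test complementation with a cDNA, then sequence the whole locus, including introns, against the parental cells. Accept controls only when protein and phenotype are normal. Comparing blots with PCR will show how often your clones mislead.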